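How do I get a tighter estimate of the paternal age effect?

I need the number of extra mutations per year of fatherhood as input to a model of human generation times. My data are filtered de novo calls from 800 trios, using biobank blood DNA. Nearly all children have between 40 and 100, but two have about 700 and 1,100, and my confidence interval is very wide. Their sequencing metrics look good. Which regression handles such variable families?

Most people would reach for robust regression or a heavier-tailed distribution, but neither tells you whether those counts are mutations. A parent's blood can be dominated by cells lacking one chromosome segment. Variants passed down on that segment then get scored as new, despite good metrics.

Look at where the two children's calls lie. If they bunch in a single region, check whether one parent has unusually few heterozygous relative to homozygous genotypes there, compared with other participants, plus occasional reads supporting the child's alleles. Another tissue from that parent can settle doubtful cases. Mask the region and see whether the count becomes ordinary for the parents' ages. If so, that family shows no unusual mutation rate.

Remove such trios and any of poor quality, then fit count = b0 + b1 × father's age + b2 × mother's age as an identity-link negative binomial model. Your input is b1. Recheck studentized residuals for the N remaining trios (t distribution, N − 3 degrees of freedom, P < 0.05/N), because real, genome-wide outliers may now emerge.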